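A sheet of intestinal cells, cultured with little oxygen above it, can be destroyed by a mere fasting level of bile. Add gut bacteria, which are also damaging alone, and the sheet survives, for reasons unknown. More generally, a challenge can become lethal when a normal part of the environment is left out.

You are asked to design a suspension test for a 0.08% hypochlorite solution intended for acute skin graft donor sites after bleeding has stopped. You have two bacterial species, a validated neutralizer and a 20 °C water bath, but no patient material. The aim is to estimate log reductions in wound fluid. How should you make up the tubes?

You must rebuild an environment from parts, so an omission could change what survives. Match the cases:

- The bacteria correspond to the intestinal cells, as the living target.
- Chlorine corresponds to bile, as the challenge.
- Exudate corresponds to the gut bacteria, as the protection that is easily omitted.

This is a shared pattern, and the chemistry must be learned separately. Exudate probably protects through protein fragments that react readily with chlorine. A little intact albumin protects less than equally diluted exudate and would oversell the product. Albumin with erythrocytes can protect more and condemn it unfairly, even at a realistic protein level.

Choose the load by composition, therefore, ahead of total protein. Prepare sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2, and suspend each species in it. Hold 0.5 mL with 0.5 mL of 3 g/L albumin for two minutes, then add 4 mL of product. Neutralize at 1, 5 and 15 minutes. Report the final load, 2 g/L peptone and 0.3 g/L albumin, as an approximation to diluted acute exudate with limited validation.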